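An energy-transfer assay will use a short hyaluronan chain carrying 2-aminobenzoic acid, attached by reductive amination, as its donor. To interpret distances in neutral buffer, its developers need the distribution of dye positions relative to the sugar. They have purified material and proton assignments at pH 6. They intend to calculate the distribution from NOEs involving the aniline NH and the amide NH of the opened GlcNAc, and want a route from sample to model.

The two protons that locate the dye probably exchange with water by opposite mechanisms. The aniline NH is lost through protonation, and the amide NH through attack by hydroxide. Their approximate rates are therefore:

k(aniline) = kA × 10^(−pH)

k(amide) = kB × 10^(pH − pKw)

Here kA and kB are the acid- and base-catalyzed rate constants. Exchange at rate k adds about k/π hertz to a line and drains its NOEs. Since one rate falls with pH while the other rises, the faster of the two is smallest where they are equal:

pH = [pKw + log10(kA/kB)]/2

Generic constants give 7.5 to 8 and predict no amide above 9. However, raising kA tenfold and lowering kB tenfold moves the answer up a whole unit. This linker seems to depart from generic behavior in just those directions, making pH 9.4 the best starting candidate. That value rests on a single compound and may vary with buffer and temperature, so locate the balance experimentally.

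1. In 95% H2O and 5% D2O, take 1D spectra from pH 6 to about 10 at the NOESY temperature, sampling densely above 8.5.
2. Track each linker NH separately, and run the NOESY where the weaker one is best. Cool the sample if both are marginal.
3. Assign proton and carbon shifts there and at pH 6. Shifts respond to conformation, so agreement supports using the model in the neutral assay. Substantial disagreement leaves that use in doubt.
4. Compare shifts with the unlabeled sugar, and give unchanged residues their known geometry.
5. Measure NH temperature coefficients. An aniline value of only a few ppb/K in magnitude suggests a hydrogen bond to the ortho carboxylate, which would help orient the dye.
6. Fit several conformers to the opened ring's NOEs and three-bond couplings, because both observables are averages. Calculate the dye positions from that weighted ensemble.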